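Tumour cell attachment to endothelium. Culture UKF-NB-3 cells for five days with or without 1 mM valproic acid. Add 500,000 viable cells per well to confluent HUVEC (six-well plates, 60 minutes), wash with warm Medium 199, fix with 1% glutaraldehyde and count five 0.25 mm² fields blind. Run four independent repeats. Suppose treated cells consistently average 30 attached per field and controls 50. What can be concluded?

The counts should first be compared with the number of cells added. A six-well plate has about 9.6 cm² per well, so 500,000 evenly spread cells would give roughly 130 per field. Counts of 50 and 30 therefore represent about 38% and 23% attachment. Both are easily countable and well short of the ceiling.

Valproic acid can slow proliferation, so the difference might seem to reflect growth. However, adding equal numbers of viable cells removes any difference in yield over the five days, leaving only the 60-minute incubation. With a doubling time of roughly a day or more, controls would increase by about 3% at most, even if treated cells stopped dividing entirely. Explaining 50 against 30 would require a 67% increase, so growth can be dismissed.

Another possibility is that treated cells pass the viability count but are too damaged to attach. About 40% of the otherwise adherent cells would have to be affected. That is unlikely at 1 mM, a concentration that generally slows growth and promotes differentiation more than it kills outright. Drug carried over to the endothelium is also a poor explanation, since harvesting and resuspension dilute it greatly and contact lasts only an hour.

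The supported conclusion is that five days of 1 mM valproic acid reduces UKF-NB-3 attachment to HUVEC by about 40%, measured as cells that resist washing after a one-hour static incubation. Because only the tumour cells were pretreated, the change can reasonably be assigned to them. The experiment does not identify the adhesion molecules involved, or establish effects on attachment under flow, transmigration or metastasis.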